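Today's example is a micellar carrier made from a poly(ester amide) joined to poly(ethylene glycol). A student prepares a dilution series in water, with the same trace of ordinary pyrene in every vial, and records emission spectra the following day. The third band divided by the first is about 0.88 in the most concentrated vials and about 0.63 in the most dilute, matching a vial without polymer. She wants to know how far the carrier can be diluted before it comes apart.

The usual approach is to read a high band ratio as pyrene inside a hydrophobic core and a low ratio as pyrene in water. Its flaw is the assumption that an intact particle gives the dye nonpolar surroundings, and not every particle does.

When pyrene is bonded to the chain ends in poly(ester amide) nanoparticles, the intact material can read about 0.61, much like water. Hydrolysis then raises the ratio, sometimes through a maximum that arrives before breakdown is complete. With such particles you follow the increase from the intact value and compare rates by when that maximum occurs.

Now look at what our student has. Her pyrene is a separate molecule, free to move between water and micelles, and her concentrated samples read far above her water blank. Her cores demonstrably offer it a less polar home. The assumption holds, so we proceed in the standard way.

First, check that the series spans both sides of the transition, with several concentrations per decade. Keep pyrene constant at about 0.5 µM, low enough to limit excimer formation, and equilibrate all the vials in the dark.

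Second, record the spectra at one temperature with identical slits, exciting near 335 nm. Subtract the corresponding dye-free backgrounds.

Third, locate the first and third maxima, near 373 and 384 nm, and calculate I_III/I_I for each vial.

Fourth, plot that ratio against the logarithm of polymer concentration. Draw one line through the flat, dilute region and another through the steeply rising region. Their intersection estimates the critical micelle concentration.

Finally, repeat with an independently prepared series, and state how you located the break, because other conventions give somewhat different values. She can report this apparent critical concentration as the level below which her carrier is expected to dissociate at equilibrium.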